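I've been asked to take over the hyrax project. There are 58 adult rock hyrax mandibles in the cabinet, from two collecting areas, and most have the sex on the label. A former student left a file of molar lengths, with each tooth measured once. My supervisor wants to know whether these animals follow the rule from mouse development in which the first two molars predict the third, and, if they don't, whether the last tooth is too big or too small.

It's tempting to run the existing file, but that would only answer for length. The prediction is M3 = 2M2 − M1, and bringing in width could turn the answer around. A broad second molar raises the expected area, while a slim third molar lowers the actual one. Area is the model's original variable, and length may be less tied genetically to body size, so I have no grounds for discarding either.

That means going back to the cabinet. I'll take repeated readings of maximum mesiodistal length and buccolingual width, then multiply them for area. If crowns are irregular I'll trace outlines too, keeping length, since it is untested whether outlines settle the disagreement.

Before pooling, I need to compare the sexes and the two areas. A ratio with a coefficient of variation above about 15% would make me suspect a mixture, unless third molars sometimes fail to form.

Then I'll do everything twice on the same jaws. Each animal gets D = (M3 − 2M2 + M1)/M1, and each mean gets a 95% bootstrap interval, with positive meaning larger than predicted. I'll fit M3/M1 against M2/M1 by reduced major axis, looking for slope 2 and intercept −1. Points can sit near that line without varying along it, so I'll also test these, allowing for measurement error:

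- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

Those need at least 40–50 complete rows, so splitting the sample could rule them out. Loose teeth could approximate mean ratios but would misestimate variance.

My supervisor gets a plain "too big" or "too small" only if both intervals clear zero on the same side. Failing that, I'll label each result by measure and examine width ratios before suggesting anything developmental. Reversal is known from just one rodent species, so I shouldn't presume what hyraxes will do.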